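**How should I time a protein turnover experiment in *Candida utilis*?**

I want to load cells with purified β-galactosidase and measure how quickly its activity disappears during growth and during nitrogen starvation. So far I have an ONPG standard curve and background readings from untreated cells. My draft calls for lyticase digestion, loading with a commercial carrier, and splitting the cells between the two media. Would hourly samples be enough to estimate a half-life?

**Best answer:** Change the loading first. After lyticase, you would be measuring turnover in fragile cells busy rebuilding their walls. With Xfect as the carrier, undigested *C. utilis* takes up about as much of this enzyme as spheroplasts do.

Your starting signal depends chiefly on the suspension buffer, and also on culture age. Collect YPD-grown cells below OD600 1, wash, and suspend at 4 × 10⁷ per mL in salt-free 10 mM MES, pH 6.0. Expect two to three times the activity of ordinary PBS loading. Let 4–5 µg of enzyme complex with Xfect for 30 minutes at room temperature, then give the cells an hour with it. Wash in PBS and allow 30 minutes in YPD at 30°C before splitting.

Surface enzyme would distort your decay curve, so treat each sample with 1% trypsin in PBS for five minutes at 37°C and wash before lysis. Track activity per mL of culture so that division does not mimic decay. If loss is exponential, the half-life is ln(2)/k, where −k is the slope of ln(activity) against time. Sample densely once, then choose your interval.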